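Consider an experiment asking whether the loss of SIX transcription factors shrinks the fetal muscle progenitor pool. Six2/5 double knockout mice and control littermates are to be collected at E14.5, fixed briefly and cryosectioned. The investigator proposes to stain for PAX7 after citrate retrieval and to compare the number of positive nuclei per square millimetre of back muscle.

The genotype determines whether this routine needs changing. When Six1, Six2, Six4 and Six5 are all deleted, limited experience indicates that citrate misses PAX7+ cells in briefly fixed, unskinned fetuses and that cold acetone reveals them. The animals here retain Six1 and Six4, and the standard protocol detects PAX7 in such double knockouts.

Dissect both groups in the same manner and fix them for 15 minutes in 4% paraformaldehyde at room temperature. Cut 10–12 µm sections from equivalent trunk levels. Retrieve for 15 minutes in pH 6 citrate at 95°C, allow 20 minutes for cooling, and block with 5% horse serum and 0.5% Triton. Stain the groups together, including a nuclear counterstain and sections without primary antibody.

Count positive nuclei blind to genotype, divide by the muscle area, and calculate one mean for each fetus. No additional pretreatment is called for. Use citrate as proposed, and read the counts as a measure of PAX7+ cell density.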